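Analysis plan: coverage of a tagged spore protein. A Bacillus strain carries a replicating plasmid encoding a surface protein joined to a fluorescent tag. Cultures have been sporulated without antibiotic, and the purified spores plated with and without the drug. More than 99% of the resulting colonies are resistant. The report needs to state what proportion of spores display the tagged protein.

We will count labeled spores directly, because plasmid-borne fusions can leave many spores dark despite nearly complete marker retention. Resistance does not show that the mother cell made and assembled the protein. We will choose 300 spores in brightfield, score them against an untagged control, and report fluorescent spores divided by spores scored, using independent preparations. For consistent coverage, we will integrate one copy into the chromosome, expecting dimmer signal but roughly nine in ten spores labeled or better. That expectation rests on exosporium proteins in one species, so we will count this strain too.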